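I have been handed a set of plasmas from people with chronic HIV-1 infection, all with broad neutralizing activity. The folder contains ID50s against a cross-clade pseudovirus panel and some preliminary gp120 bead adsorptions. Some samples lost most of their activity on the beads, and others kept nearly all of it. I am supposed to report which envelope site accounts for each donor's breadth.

My first impulse is to send the undepleted samples straight to apex and gp41 assays. That could cost me about half of the N332 responses, because plasma can depend on that supersite and still resist monomeric gp120. Whether this reflects trimer preference or different glycans is unsettled. Either way, every sample needs a direct test.

First, I will complete the adsorptions, running three or four rounds separately with gp120 from several strains each plasma neutralizes. A control-to-treated ID50 ratio above two counts as an effect.

Second, I will keep my candidates open. Weak depletion argues only against the CD4-binding site, and only provisionally. Strong depletion still allows apex or interface dependence.

Third, and most important, I will titrate all plasmas against single and double N332-supersite glycan knockouts beside their parent pseudoviruses. The doubles catch antibodies that can use an adjacent glycan. I want losses in at least four backgrounds, ideally spanning subtypes.

Fourth, I will test apex positions 160, 166, 169 and 171 in parallel, since 160 alone can miss responses. Interface mutants follow if activity remains unexplained. Lower titers against kifunensine-grown pseudovirus would implicate glycans without locating them.

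Fifth, I will confirm screening hits, which often overstate things. Neutralization of an HIV-2 chimera bearing the membrane-proximal region needs peptide competition against HIV-1. Binding to a resurfaced core needs either competition of neutralization by that core or blocking of adsorption by a non-broad CD4-binding-site antibody.

Finally, I will weigh all assays together, using median titer loss and the fraction of viruses affected. Consistent knockout effects win over failed adsorption. Some calls will be mixed or undefined, and none is proof without isolated antibodies, since mutations can reshape Env.

Other labs do not always see this mismatch, so I will count how many of my own N332-dependent samples resisted the beads.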